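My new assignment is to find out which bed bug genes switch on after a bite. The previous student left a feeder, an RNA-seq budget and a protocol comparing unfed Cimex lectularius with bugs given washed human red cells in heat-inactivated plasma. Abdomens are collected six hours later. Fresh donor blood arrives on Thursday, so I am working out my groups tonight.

Nobody's veins carry plasma that has been heated. That step disables components a bug would normally ingest, so I could miss genes that respond to them.

On Thursday I will split each donor's plasma, heat half at 56°C for 30 minutes, and mix each half 1:1 with identical washed cells, noting the anticoagulant. Both fed groups will run beside unfed bugs. I will estimate all three contrasts with confidence intervals and base claims about biting on unheated versus unfed. I am extrapolating from mosquitoes, so unheated versus heated will test whether heating matters here.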